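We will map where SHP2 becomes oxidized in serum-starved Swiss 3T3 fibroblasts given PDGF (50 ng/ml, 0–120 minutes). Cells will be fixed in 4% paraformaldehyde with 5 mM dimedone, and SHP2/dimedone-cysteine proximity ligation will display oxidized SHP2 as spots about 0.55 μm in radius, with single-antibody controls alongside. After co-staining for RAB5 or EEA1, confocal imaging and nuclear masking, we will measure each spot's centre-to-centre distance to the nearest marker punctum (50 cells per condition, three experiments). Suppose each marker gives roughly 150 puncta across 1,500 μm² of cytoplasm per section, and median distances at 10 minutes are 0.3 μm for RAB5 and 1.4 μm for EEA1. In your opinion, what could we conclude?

Let's start with what nearest-neighbour analysis was built for: distinct points scattered over a known, fairly uniform area. We need to check whether our spots and endosomes behave that way. At 150 puncta in 1,500 μm², we have 0.1 per μm², sparse enough to resolve in a flat fibroblast. A randomly placed spot would have a median nearest distance of √(ln 2/(π × 0.1)), or about 1.5 μm, and only about 3% of such spots would fall within 0.3 μm of a punctum. For RAB5, half of ours do.

Are the spots too big to treat as points? Their 0.55 μm radius exceeds the distance we are reporting, but we can locate a bright object's centre much more finely than its width. The antibodies and amplified DNA may displace that centre by roughly a few tenths of a micrometre at most. This prevents us from placing SHP2 on the membrane itself, but random displacement would weaken an association and would not favour one marker.

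Is the cytoplasm uniform enough? Spots and endosomes could both crowd into its thicker parts, shortening distances by chance. However, a 0.3 μm median would require about 25 times the average density, equivalent to squeezing both into 4% of the cytoplasm. That would be obvious in the images, and we would expect general crowding to shorten the distance to the equally abundant EEA1 too.

We can therefore conclude that, 10 minutes after PDGF, the oxidized SHP2 signal lies preferentially on or near RAB5-positive vesicles, while its distance from EEA1 is about what chance predicts. Since the two markers normally overlap in part, this points to a RAB5-positive, EEA1-poor subset, plausibly newly formed endocytic vesicles. The distances show where oxidized SHP2 is found, leaving open whether it was oxidized there or carried there.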